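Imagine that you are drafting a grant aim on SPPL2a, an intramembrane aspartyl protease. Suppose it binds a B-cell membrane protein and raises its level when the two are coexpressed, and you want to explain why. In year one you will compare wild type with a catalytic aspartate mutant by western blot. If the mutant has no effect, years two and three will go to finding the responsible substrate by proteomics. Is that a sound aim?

You are staking two years on that mutation doing only one thing. Consider the sister enzyme, SPPL2c. Overexpress it with Frey, and Frey accumulates. Mutate either aspartate and you lose that accumulation, along with cleavage and some of the binding. But inactivate the enzyme through its PAL motif and Frey accumulates anyway. The aspartates probably hold Frey in the active site, away from degradation.

We can't say from this that SPPL2a works alike, so let your aim ask. Propose four conditions, in replicate: vector, wild type, an aspartate mutant, and a PAL mutant that preserves both aspartates. Match protease expression. Blot the B-cell protein alongside a known substrate, such as the CD74 amino-terminal fragment, to establish that both mutants really are inactive.

Does either inactive mutant still raise your protein? Then cleavage is dispensable. Do both fail? Then use co-immunoprecipitation to see whether they still bind it.

Write the aim so that the proteomics starts only if both mutants lose the effect while keeping the interaction.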